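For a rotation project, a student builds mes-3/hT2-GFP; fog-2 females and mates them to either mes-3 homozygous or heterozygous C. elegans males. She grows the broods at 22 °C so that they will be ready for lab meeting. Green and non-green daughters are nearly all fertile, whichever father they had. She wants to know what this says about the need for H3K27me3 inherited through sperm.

A quick verdict that the mark is unnecessary would mistake an unvalidated assay for a true negative.

Question 1: Her mothers are mes-3/+, so what could be missing?

Answer: They reportedly must also be homozygous for fem-2(ts). Although fog-2 prevents selfing, it may not sensitize the offspring. She also departed from 15 °C, the rearing temperature known to work.

Question 2: Could zygotic MES-3 explain the fertility?

Answer: It is a poor explanation. Her non-green animals have no functional copy, and in the sensitized cross about three quarters of heterozygotes from unmarked sperm are sterile anyway.

Question 3: What should she do next?

Answer: She should obtain both parents from mes-3(bn35)/hT2-GFP; fem-2(b245ts). The mothers should be green, self-sterile daughters of L4s placed at 24 °C, while both kinds of father and all broods stay at 15 °C. She should run this beside her design at least three times, comparing fathers within each offspring genotype. Because the background requirement rests on little evidence, she should then alter the feminizing mutation and rearing temperature individually, always raising the mothers identically.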